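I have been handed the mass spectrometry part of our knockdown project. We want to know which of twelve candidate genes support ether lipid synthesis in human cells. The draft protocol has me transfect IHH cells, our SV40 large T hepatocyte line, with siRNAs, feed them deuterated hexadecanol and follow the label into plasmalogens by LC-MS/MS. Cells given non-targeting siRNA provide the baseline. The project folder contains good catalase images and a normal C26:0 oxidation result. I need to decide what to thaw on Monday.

I should thaw control skin fibroblasts and do the knockdowns in those. My tracer enters ether lipids through alkyl-DHAP synthase, which needs the PTS2 receptor PEX7 to reach peroxisomes, and IHH has no detectable PEX7. I would be trying to suppress a pathway that barely runs, so a gene that matters could look irrelevant. A sensitive spectrometer cannot fix that.

The folder does not reassure me. Catalase travels by PTS1, and C26:0 oxidation holds up in these cells despite the defect.

If we need a liver line too, I could try HepG2, but some stocks have very little plasmalogen. I will first run ours beside fibroblasts, comparing the ratios of C16:0 and C18:0 dimethylacetals to their matching methyl esters, and keep it only if they are comparable.

Since the IHH finding comes from a single stock, I will also stain ours for thiolase and catalase, with HepG2 alongside. Diffuse thiolase with punctate catalase would confirm a selective import failure. Meanwhile, I will treat IHH as deficient.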